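A tube of purified protein pairs, left in the refrigerator, can drift back into a mixture of paired and single molecules and stop giving crystals. Crystallographers working with such a protein therefore set up their trials straight after separating the forms.

The enzyme ACE2, secreted by insect cells, loses its purification tag during culture, probably by trimming itself. Plenty is made, but little is captured, and inhibitors added at harvest come too late.

The mechanisms differ, but in both cases the material remains while its useful form disappears during a wait.

**Exercise**

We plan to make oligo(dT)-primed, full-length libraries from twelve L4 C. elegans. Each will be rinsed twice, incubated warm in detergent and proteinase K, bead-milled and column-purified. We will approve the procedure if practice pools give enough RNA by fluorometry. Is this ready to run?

**Solution**

An incubation precedes stabilisation, and the only test measures quantity. A changing sample can pass such a test because its products still count. Here the incubation matches the days in the refrigerator or culture flask, and intact RNA is the form being lost, probably to nucleases. Libraries would favour 3′ ends despite a reassuring concentration.

The plan needs revising. Predigestion substantially degrades worm RNA without lowering yield, even when milling follows. Milling alone recovers about as much and leaves it essentially intact. Transfer worms directly into 350 µL of guanidine-based RLT with 1% beta-mercaptoethanol and a 5 mm steel bead. Mill immediately, initially for two 2-minute runs at 20–30 Hz, then purify. Add capillary electrophoresis of triplicate 30-worm pools, and require an RNA Quality Number of at least 8.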